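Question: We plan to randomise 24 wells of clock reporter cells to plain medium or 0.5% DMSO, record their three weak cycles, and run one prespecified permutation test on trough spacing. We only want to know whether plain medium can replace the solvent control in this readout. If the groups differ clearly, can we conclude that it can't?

Best answer: Relying on one metric often hides how much a verdict owes to that metric. Protein simulation models, for instance, can improve on one measure of realism while worsening on another. With rhythms as weak as yours, troughs can suggest a shorter period while falling crossings suggest a longer one, probably because the waveform is changing.

That may well happen in your wells, but you are asking only whether two controls are interchangeable. Whether DMSO moves the troughs by changing clock speed or by reshaping the wave, it has changed your readout, and no other estimator could undo that. So yes: run your one test, and if the difference is clear, keep the solvent control.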